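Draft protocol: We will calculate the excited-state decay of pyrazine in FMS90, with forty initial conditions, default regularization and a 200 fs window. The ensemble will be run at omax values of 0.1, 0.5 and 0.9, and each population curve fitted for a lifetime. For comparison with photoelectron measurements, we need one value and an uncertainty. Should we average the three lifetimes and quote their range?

Comments: Averaging assumes that the outer settings err on opposite sides of the answer. That is doubtful when the varied number controls a pair of opposing filters. Turn it down and one filter removes too much; turn it up and the other does. Both ends then suffer the same kind of loss, and their errors reinforce each other in the mean.

For pyrazine, the loss would be of spawned functions that let population leave the excited state. If the molecule is sensitive, which remains to be checked, both outer lifetimes will probably be too long. Your mean would shift upwards, and the inflated range could conceal a real disagreement with experiment.

The two filters in FMS90 are a demand that parent-child overlap exceed omax at spawning, and a demand that the back-propagated child overlap existing functions by less than omax. The run at 0.9 is therefore no more converged than the others. Revise the analysis as follows.

1. Replace the three settings with 0.4, 0.5 and 0.6, keeping the initial conditions identical.
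2. Report the lifetime at 0.5, with sampling uncertainty from resampling the initial conditions.
3. State the variation across 0.4–0.6 separately. If it is substantial, count accepted spawns and trace the rejections to each test.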